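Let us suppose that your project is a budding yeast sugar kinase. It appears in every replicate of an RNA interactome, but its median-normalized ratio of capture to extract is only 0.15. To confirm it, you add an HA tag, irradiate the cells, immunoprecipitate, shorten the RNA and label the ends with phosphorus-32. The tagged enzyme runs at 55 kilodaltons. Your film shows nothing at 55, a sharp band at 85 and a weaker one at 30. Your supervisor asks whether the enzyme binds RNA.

Most of us would blame two contaminants. But that 0.15 is an average. Every molecule might bind feebly, or a few might bind well, and those few need not run at 55. So we have to ask whose bands these are.

You need inputs and immunoprecipitates, washed with one molar salt, from tagged cells with and without UV, an untagged strain and an established binder. Record radioactivity from top to bottom, then develop the same membrane for HA, long enough to bring up faint species. Now superimpose the images. This is the step that matters most. Is there HA at 85, or at 30? Are both signals missing from the untagged strain? Label with no HA beneath it may be a partner's.

Imagine that both match. Turn to the lane without UV. If a band is missing there, think of attached RNA or a crosslinked neighbor, and vary the RNase. If it is present but unlabeled, RNA does not explain its position. Does that prove it existed in the cell? No, because proteases need no UV. Be especially wary of the band at 30. Let lysate stand, add inhibitors, and tag the opposite end. Growth, weakening or disappearance, respectively, points toward cleavage, and you must exclude cleavage after lysis before saying "subpopulation."

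Next, give each species its own score: counts minus background, over its own unsaturated HA signal. If the labeled form is a twentieth of what you recovered, dividing by everything understates its labeling twentyfold. Take its cellular share from the input, as the antibody may favor it. And don't declare the 55 band inactive, since the labeling enzyme might simply not reach its RNA.

This pattern has very little precedent, so challenge it. In a mutant with better capture, species and label should climb together. Finally, repurify under denaturing conditions and use mass spectrometry, because a gel cannot tell a modification from an isoform or an SDS-stable complex.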